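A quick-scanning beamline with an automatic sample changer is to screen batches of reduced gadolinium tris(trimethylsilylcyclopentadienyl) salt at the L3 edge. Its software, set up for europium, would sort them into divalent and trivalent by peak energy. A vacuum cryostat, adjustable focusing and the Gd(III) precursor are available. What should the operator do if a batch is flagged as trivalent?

**Fault.** The sorting rule will flag good batches too. Reduction into 4f lowers the white line by 7–8 eV, but this complex takes its electron into 5d and shifts by no more than about 1 eV.

**Fix.** Turn off automatic rejection. Load the batch beside the precursor and a half-and-half mixture, defocus the beam, evacuate the cryostat and cool to 8–100 K. Reference every scan to one foil.

Export the spectra and take second derivatives with a common grid and smoothing. Inspect the region 2–3 eV below the white line, where Gd(III) gives an additional minimum that is lost on reduction. It should be clear in the precursor and shallower in the mixture. If fast scans cannot show it in those two, improve the data before judging the batch.

**Confirmation.** A trace without the minimum can still include some Gd(III). Compare UV-vis on protected material before and after irradiation, then let air reach a measured portion and look for a small rise to the trivalent energy.

Override the flag and pass the batch as mostly Gd(II) when the minimum is missing and both tests support it.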